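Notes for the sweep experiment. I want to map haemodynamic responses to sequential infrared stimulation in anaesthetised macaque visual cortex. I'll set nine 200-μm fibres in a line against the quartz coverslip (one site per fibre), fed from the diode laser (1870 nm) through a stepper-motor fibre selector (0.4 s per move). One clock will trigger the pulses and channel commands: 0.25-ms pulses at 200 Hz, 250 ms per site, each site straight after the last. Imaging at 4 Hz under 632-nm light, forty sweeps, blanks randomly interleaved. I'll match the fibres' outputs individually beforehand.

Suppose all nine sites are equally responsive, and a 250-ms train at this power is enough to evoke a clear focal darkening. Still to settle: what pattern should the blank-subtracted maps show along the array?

Start with the light leaving your laser. It delivers 50 pulses per site, running continuously for 2.25 seconds across the nine sites, but those pulses reach cortex only while the selector is aligned with a fibre. Each move takes 400 ms, and you allow 250 ms for the move and stimulation together. The shared clock synchronises the commands, but the motor still has to travel, and pulses fired meanwhile are mostly lost inside the selector. Switching would need to take a small fraction of 250 ms to be harmless. Here it takes longer than the entire train, and matching outputs with the selector stationary won't reveal that.

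If the selector is parked on fibre one beforehand, that site receives its full train. The move to fibre two starts at 0.25 seconds and ends at 0.65, after that site's window has closed. What follows depends on the controller. If it queues commands, it moves on almost immediately and only reaches about fibre six as the laser stops. If it drops commands while busy, a few fibres may receive fragments of roughly 100 ms at the wrong times. Neither delivers the train that you know is sufficient.

Further downstream, the haemodynamic response takes seconds, so neighbouring responses will overlap in time. That would blur their order at 4 Hz, but it would not erase adequately stimulated sites.

I would expect one clear dark focus at the first fibre, with weak, patchy or absent responses along the rest, despite equal responsiveness. Without pre-positioning, even the first could be missing. Gate the laser off during moves and fire each train after arrival, allowing at least 650 ms per site and about 5.5 seconds per sweep. If you need back-to-back trains, use a millisecond-scale switch or separate lasers. Check the fibre outputs during a running sweep with a photodiode sensitive at 1870 nm before imaging.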